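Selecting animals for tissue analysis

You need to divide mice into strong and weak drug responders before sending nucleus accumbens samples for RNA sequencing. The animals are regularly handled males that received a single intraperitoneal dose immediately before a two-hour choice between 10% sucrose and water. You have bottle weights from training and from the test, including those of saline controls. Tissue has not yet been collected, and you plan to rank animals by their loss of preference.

A loss of preference arises from less sucrose or more water, because the score is 100 × sucrose / (sucrose + water). Mice new to injection can drink extra water with little change in sucrose, however well they were handled. Your ranking could therefore sort them by their reaction to being injected.

Plot each fluid separately after subtracting empty-cage drip. If water rose in the saline controls as well, postpone tissue collection and retest.

Establish ranges from three or four uninjected sessions. Next, give vehicle just before the bottles go on, daily and without gaps until the retest. Alternate-day injections can leave the response intact. Allow roughly two weeks, but let water intake after injection decide when you finish. One working rule is three successive sessions with water and preference back in range. Calculate each mouse's change from those final sessions, keep concurrent saline controls, and do not label an animal a responder on extra water alone.

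This rule is unvalidated and the supporting evidence is limited, so confirm that your controls stay steady before committing tissue.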